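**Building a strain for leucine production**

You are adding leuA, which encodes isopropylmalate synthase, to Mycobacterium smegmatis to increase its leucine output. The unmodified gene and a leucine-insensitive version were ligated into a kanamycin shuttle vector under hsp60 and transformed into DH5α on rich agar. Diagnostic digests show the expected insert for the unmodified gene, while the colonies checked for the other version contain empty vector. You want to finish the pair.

Electroporate a fresh variant ligation directly into M. smegmatis, and do all verification from those colonies.

**Probable cause.** E. coli recognizes hsp60, so it makes an enzyme that ignores its normal stop signal and may drain metabolites. Further colony picking is unlikely to help if correct clones cannot grow. Feedback-resistant mycobacterial TrpE can fail this way while its wild type clones, and rich medium or a missing partner subunit cannot be relied on to prevent it.

**Remedy.**

1. Make electrocompetent mycobacteria in advance, and set aside the bulk of the ligation for them. Keep the unmodified clone you already have.
2. Suppress self-ligation with phosphatase or two incompatible ends, and run a control without insert.
3. Remove salts and elute in water. Begin with a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω.
4. Spread the full outgrowth on 25 µg/mL kanamycin, because ligated DNA gives far fewer transformants than intact plasmid. Incubate for three to five days.
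5. Amplify across a plasmid-insert boundary to establish orientation without detecting genomic leuA. Test more colonies if the control plate is crowded.
6. Digest and sequence amplicons containing the promoter and entire gene. Do not shuttle the plasmid back into E. coli for this purpose.
7. Confirm function by assaying extracts with and without leucine. For trpE, the corresponding check is decreased fluoro-anthranilate sensitivity in medium lacking tryptophan.

**Limits.** Experience with TrpE is scant, toxicity has not been demonstrated directly, and both LeuA and this host are extensions of it. To test the diagnosis, put small portions of fresh unmodified and variant ligations into DH5α side by side. Loss of only the variant points to selection against it. Read the full sequence of any rare survivor, which may have been inactivated. If both fail, investigate the ligation and competent cells before anything else.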